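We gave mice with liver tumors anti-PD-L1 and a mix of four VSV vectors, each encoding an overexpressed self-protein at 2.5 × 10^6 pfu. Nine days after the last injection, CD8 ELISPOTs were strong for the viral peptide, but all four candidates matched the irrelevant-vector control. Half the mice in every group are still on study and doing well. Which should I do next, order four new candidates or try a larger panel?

Do neither yet. Repeat the ELISPOT on the remaining mice, controls included, about 30 days after their last injection. CD8 responses to self-proteins can expand while the antiviral response fades, and at a quarter of your total dose, day 9 may be too soon to see one. Keep your original plating density and add a lower one. Retain any candidate that beats the same-day vector control, and retest the others alone at 10^7 pfu, also reading late. This timing is not established across models, so sample later still if counts are borderline but climbing.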